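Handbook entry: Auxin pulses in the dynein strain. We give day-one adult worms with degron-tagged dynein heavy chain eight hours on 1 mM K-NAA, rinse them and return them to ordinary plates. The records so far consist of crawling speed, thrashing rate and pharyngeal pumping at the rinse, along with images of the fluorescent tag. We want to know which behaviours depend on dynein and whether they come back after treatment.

These scores arise from two slow processes: behaviour fades some time after protein loss, and protein rebuilds some time after rinsing. One behaviour can consequently start failing while another improves.

1. First time each behaviour's decline on continuous K-NAA over 1–24 hours, staggering starts to match ages. Delays depend on behaviour and stage, so larval timings cannot substitute.
2. Flag onsets later than eight hours, because those behaviours will look misleadingly healthy at the rinse.
3. Image the tag throughout washout and count all hours of low dynein. A flagged behaviour may fail once this total exceeds its delay.
4. Score all three behaviours at 0, 24 and 48 hours beside age-matched controls. This separates unaffected, recovering, persistent and delayed outcomes.
5. Test reversibility with the shortest effective pulse, since longer exposure can weaken protein recovery. A lingering defect may only mean that dynein remains insufficient.
6. Compare untreated tagged worms with and without TIR1, because leaky degradation can shift the baseline.

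This advice rests on kinesin-1, so establish dynein's timings yourself.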